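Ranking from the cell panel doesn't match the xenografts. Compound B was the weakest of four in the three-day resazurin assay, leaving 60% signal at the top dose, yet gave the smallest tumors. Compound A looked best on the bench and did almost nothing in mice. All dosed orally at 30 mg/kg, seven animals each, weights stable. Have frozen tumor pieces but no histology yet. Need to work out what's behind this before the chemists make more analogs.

My best bet is exposure, since the same oral dose can give very different free drug levels. A may be poorly absorbed, rapidly cleared or heavily protein bound, while B lasts all day. I'll ask the chemists to hold off on A analogs until I've checked.

The quickest test is to send frozen tumor for LC-MS and blot for target inhibition, noting the time between last dose and harvest. Alongside that, I'll get single-dose PK on all four in the same vehicle, with three mice each sampled at about 0.5, 1, 2, 4, 8 and 24 hours, plus plasma binding and microsomal stability. If A's free concentration never stays above its cellular IC50, it needs a better formulation, twice-daily dosing or better stability.

The next possibility is that resazurin undersells B. A 60% signal could come from arrested cells that are enlarged and still metabolizing, or from a drug that needs more than three days. I'll repeat the dose response in the xenografted line with nuclear counts at days 0, 3 and 7, plus a 10 to 14 day colony assay, looking for precipitate at the top dose. If B pulls ahead, the screening assay needs changing.

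Third, B may need something the plate doesn't supply, such as conversion to an active metabolite, an effect on tumor vessels or growth in 3D. That moves up if exposure and the longer assays explain nothing. I'd then look for metabolites in plasma and try spheroids in Matrigel, since cells that only arrest on plastic can die in 3D and in tumors. That can happen with p53 restoration but may not apply to B, so I'd check with live/dead staining of A and B against vehicle in both formats. Meanwhile, I'll reserve a piece of each tumor for H&E, Ki67, cleaved caspase-3 and CD31 on cryosections, splitting the tissue on dry ice so one thaw doesn't cost me the other assays.

Before spending anything, I'll plot individual growth curves to make sure starting sizes or a couple of poor takes aren't driving the result. If it holds, B is the working lead, and new analogs get ranked on free exposure relative to potency in whichever assay tracks the tumors.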